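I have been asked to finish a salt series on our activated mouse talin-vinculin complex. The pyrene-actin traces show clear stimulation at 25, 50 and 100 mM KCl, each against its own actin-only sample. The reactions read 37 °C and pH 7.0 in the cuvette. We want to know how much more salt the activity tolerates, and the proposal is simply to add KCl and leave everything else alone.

Could changing only the KCl mislead me? That happens when salt is added to a cool, alkaline assay. Salt weakens electrostatic binding, the help that warmth and lower pH give to assembly is missing, and an active complex can look dead. But these cuvettes are already at 37 °C and pH 7.0, so salt is the right thing to vary. I will run 125 and 150 mM KCl as proposed, divide each maximum slope by that of actin alone at the same salt, and report any decline as salt sensitivity.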